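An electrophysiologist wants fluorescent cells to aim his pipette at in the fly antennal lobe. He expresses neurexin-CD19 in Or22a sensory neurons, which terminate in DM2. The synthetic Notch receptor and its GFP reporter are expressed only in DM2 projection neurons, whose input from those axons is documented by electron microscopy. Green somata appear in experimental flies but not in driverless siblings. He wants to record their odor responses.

**When can this ligand mislead?**

Neurexin fusions can label non-partners, probably at nonsynaptic contacts, so discovering connections requires testing against known unconnected cells.

**Does that concern apply here?**

No. Only established partners carry the receptor, so unconnected neighbors cannot respond. Whichever contact activated a cell, it is still a DM2 projection neuron.

**What should he do?**

He should keep the ligand and patch the green cells as planned. Labeling performance is mixed among labs, so he should check that his preparations give enough visible somata for recording.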